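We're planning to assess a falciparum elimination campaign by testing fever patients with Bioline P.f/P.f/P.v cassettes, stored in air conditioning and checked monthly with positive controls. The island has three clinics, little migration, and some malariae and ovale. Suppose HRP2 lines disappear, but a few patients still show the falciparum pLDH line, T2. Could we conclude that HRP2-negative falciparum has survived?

Most people would suspect heat-damaged strips, but your storage and controls make that unlikely.

I would look at your reliance on one identifying signal as the population changes. A signal that separates two groups in one setting may be shared in another. In LysM-EGFP mice, bright fluorescence distinguishes neutrophils from monocytes in health, but the two immune cells overlap in a Listeria-infected spleen, and the old threshold mislabels them.

Likewise, T2 separates falciparum from vivax, yet malariae and ovale can also trigger it, without an HRP2 line. Their persistence could make a successful campaign look like a failure.

You could conclude only "malaria positive, species unresolved". Keep those cases out of even provisional falciparum totals. Collect dried blood spots, treat promptly for possible falciparum, and identify the species by PCR before investigating deletions. Experience elsewhere is mixed, so use those PCR results to check what a lone T2 means on your island.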